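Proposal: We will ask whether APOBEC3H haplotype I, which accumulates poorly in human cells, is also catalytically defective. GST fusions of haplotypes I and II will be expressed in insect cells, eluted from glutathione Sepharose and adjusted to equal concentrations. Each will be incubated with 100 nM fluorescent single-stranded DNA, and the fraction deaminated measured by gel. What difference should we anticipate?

Review: This comparison assumes that identical purification leaves two proteins equally intact. Where one is fragile, a shared step may disable it, and a difference in tolerance of handling then reads as a difference in catalysis.

The step that concerns me is recovery from the Sepharose. GST-tagged haplotype I from insect cells can lose every detectable trace of activity there, though it is active beforehand. Why is unknown, and equalising concentrations won't correct for it. You may well see nothing from haplotype I and take your hypothesis as confirmed. In fact, the two haplotypes have similar activities at equal enzyme amounts.

Please assay both directly on freshly washed resin, and state that an inactive eluate will not be taken to indicate a catalytic defect. Capture and test them in one session, using 18 µL of 50% slurry per 20 µL reaction, mixed for two hours at 37°C. Present the comparison as approximate, because beads are poorly suited to kinetic constants. Include E56A mutant beads as the negative control, and match the bound haplotypes by their bands on a stained gel, since equal lysate volumes need not supply equal enzyme.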